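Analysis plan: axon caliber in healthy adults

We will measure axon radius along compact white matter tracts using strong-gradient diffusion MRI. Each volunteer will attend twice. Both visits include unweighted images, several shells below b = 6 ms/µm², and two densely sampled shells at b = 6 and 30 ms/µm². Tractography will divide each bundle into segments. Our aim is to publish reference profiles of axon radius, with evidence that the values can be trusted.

A quick analysis would fit the direction-averaged signal, find that the visits match, and wrongly declare the radii validated. Any non-axonal contribution would return at the second visit too. Our primary test will therefore compare radii from the spherical mean (SM) and spherical variance (SV), which must coincide if one axonal compartment supplies the signal.

1. We will retain coherent segments, since crossings and strong dispersion collapse SV. Extracellular signal must be negligible, and pulse duration δ must greatly exceed r²/D₀, with D₀ ≈ 2.5 µm²/ms.

2. Each high shell will receive a Rician-likelihood spherical harmonic fit through order six. The zeroth- and second-order coefficient norms, divided by the unweighted signal, give SM and SV.

3. We will average these within segments, targeting SNR of at least 100, and simulate our noise level because noise alone can separate the estimates.

4. A standard-model fit at b ≤ 6 will supply the intra-axonal parallel diffusivity D∥.

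5. Both radii follow from r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), using y = √b·SM or y = b^(3/2)·SV/(2bD∥ − 3). Subscript 1 marks the lower shell, and κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ and gradient amplitude G.

6. We will test paired differences per segment and calculate each person's along-tract Lin's concordance and accuracy coefficient (concordance divided by Pearson correlation). Passing requires no systematic offset and SM–SV agreement approaching that between visits.

7. We will vary D₀ and, more importantly, D∥ over plausible values, and check whether any gap follows dispersion.

If a gap persists, we will publish both profiles as effective MR radii. SV will not be treated as the corrected value: it cancels somas, but glial processes can inflate both estimates, usually SM more. Glia would remain an unproven explanation, and even agreement would not establish axonal specificity.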